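"Albumin carries it" is the quick verdict when a fatty-acid-tagged oligonucleotide travels with albumin-sized material in plasma. But the signal can stay put in plasma lacking albumin, perhaps held by a rarer protein of much the same bulk. A size class can have several members, however famous one of them is.

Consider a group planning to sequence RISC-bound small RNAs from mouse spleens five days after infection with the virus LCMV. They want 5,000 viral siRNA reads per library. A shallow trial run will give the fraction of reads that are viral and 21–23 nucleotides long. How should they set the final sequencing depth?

Their fraction names a molecule from its size, so every neighbour adds to its apparent share. Here siRNA gets albumin's automatic credit, but the rival is both known and plentiful. Fragments of LCMV's 5′ ends, carrying a non-templated G, peak at 20 nucleotides and trail into the window. They appear largely Dicer-independent, and RISC purification retains them. The group risks ordering too little sequencing.

The excess must be measured in the trial. Align with up to three soft-clipped bases, included in read length, and count terminal reads bearing the extra G apart. Avoid masking the ends, where likely siRNAs also accumulate. Then divide 5,000 by the fraction of all reads that are viral, unflagged and 21–23 nucleotides long.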